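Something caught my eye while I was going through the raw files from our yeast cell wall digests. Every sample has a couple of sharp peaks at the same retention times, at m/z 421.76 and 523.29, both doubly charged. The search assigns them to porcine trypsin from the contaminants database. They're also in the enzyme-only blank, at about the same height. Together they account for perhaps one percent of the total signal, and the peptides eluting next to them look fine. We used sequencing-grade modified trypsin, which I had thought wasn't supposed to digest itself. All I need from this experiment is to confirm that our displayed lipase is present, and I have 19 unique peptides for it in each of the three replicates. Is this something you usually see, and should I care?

Yes, this is entirely normal, and you needn't worry. Those are the two classic porcine trypsin autolysis peptides, which MALDI users know as the singly charged calibration peaks at 842.51 and 1045.56.

Modified trypsin resists self-digestion but isn't immune to it. The modification methylates its lysines, while its arginines remain available for cleavage, so a few fragments still form. Seeing them at the same height in your enzyme-only blank confirms that they come from the reagent. At about one percent of the signal, with neighbouring peptides unaffected, they aren't costing you anything that matters.

Nineteen unique peptides in each of three replicates is convincing evidence that your lipase is present in the wall preparations, so there is no reason to repeat the experiment or change the digest. Keep trypsin in the search database so that its spectra aren't misassigned, remove it from the reported protein list, and give the lipase peptide count and sequence coverage in your write-up.

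The two peaks are also useful as a free check on mass accuracy and retention time drift between runs.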